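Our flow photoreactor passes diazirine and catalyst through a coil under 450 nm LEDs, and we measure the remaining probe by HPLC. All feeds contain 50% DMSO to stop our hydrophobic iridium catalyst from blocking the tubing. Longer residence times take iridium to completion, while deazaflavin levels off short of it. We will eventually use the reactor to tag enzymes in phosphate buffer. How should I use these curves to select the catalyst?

Curves flatten like this when a catalyst dies on its way through the coil. Illuminated deazaflavin converts DMSO to dimethyl sulfone, accelerating its own decomposition, so your feed solvent may be setting the ranking.

Flush the reactor and repeat the deazaflavin series in buffer. For each millilitre, combine 980 µL PBS at pH 7.4 with 10 µL each of DMSO stocks of 10 mM diazirine and 1 mM catalyst. Use a water-soluble iridium analogue as the comparator in this feed.

Sparge with argon for 10 minutes, then collect at residence times of 1, 2, 5 and 15 minutes. Add an internal standard and calculate percentage conversion as 100 × (1 − R/R₀), where R is the probe-to-standard peak area ratio and R₀ comes from a lights-off pass.

The size of the solvent effect is poorly established. Check yours by comparing inlet and outlet absorption in both feeds and seeking the sulfone's ¹H NMR signal near 3.1 ppm. Choose from the aqueous curves, then verify enzyme tagging in aerated buffer.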